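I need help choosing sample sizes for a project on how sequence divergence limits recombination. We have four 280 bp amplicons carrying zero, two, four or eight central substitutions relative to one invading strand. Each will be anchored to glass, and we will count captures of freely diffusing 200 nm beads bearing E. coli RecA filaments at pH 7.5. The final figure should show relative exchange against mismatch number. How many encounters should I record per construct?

Your curve needs a perfect-match signal well above background, and ordinary amplicons are unlikely to supply one. At this pH, short anchored DNA paired right to its ends scarcely exchanges, so all four could look equally inactive.

Rebuild each target from its 280-base anchored strand and a central 204-base partner, then gel-purify the hybrid. Keep both 38-base overhangs identical across constructs and perfectly complementary to the invader, with every substitution inside the duplex.

For the matched target, provisionally assume that 15% of contacts longer than 200 ms resist washing and that 65% of those move like full duplex. Obtaining 100 products then takes 100 / (0.15 × 0.65), or about 1,030 encounters. That gives roughly 10% counting error, and less reactive constructs will need more. Support for these defaults is slim, so pilot them.

Measure a no-RecA background for each construct, subtract it from the product frequency, and normalize to the perfect match. Check outgoing-strand bead release too, because matching overhangs could hold an invader that stalls at the substitutions. Describe the result as mismatch tolerance on tailed targets, since initiation within intact duplex may behave differently.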